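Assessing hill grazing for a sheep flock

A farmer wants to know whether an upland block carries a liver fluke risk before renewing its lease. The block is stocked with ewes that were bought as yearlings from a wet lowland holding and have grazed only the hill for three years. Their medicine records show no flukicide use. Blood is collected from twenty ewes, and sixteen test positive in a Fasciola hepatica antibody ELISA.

A quick verdict would blame the hill for infections that may all have arrived with the ewes. Flukes survive for years in untreated sheep and can keep much of a flock seropositive.

Compare numerical antibody levels across ages and add faecal tests. Falling levels with little shedding favour persistence, but heavy shedding cannot prove reinfection, because old flukes keep laying. The deciding step is to graze uninfected, seronegative lambs exclusively on the block and retest them in late autumn. Seroconversion implicates the hill, while continued negative results indicate low risk that season.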